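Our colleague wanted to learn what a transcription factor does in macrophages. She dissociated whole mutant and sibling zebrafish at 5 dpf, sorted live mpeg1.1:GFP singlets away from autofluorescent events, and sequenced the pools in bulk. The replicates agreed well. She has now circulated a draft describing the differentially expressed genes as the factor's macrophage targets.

Verify cell identity without relying on GFP before naming any targets. Her gates retain neutrophils, metaphocytes, NK-like cells and dendritic-like cells, which transcribe *mpeg1.1* even this early. The mutation may therefore have changed only the mixture. She should repeat the sort requiring red *mfap4* as well, checking that *lyz*, *cldnh*, *gata3* and especially *spock3* are depleted, since that reporter's selectivity needs testing. Alternatively, she can identify macrophages by single-cell sequencing and total their counts per replicate. For now, her results describe mpeg1.1-positive cells.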